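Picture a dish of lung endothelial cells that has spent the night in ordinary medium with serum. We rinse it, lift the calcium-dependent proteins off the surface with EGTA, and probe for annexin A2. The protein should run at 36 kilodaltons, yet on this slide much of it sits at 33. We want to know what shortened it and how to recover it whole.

Most people would first block plasmin. But a chymotrypsin-like activity, probably from the serum, can do most of this clipping, and its product runs almost exactly where plasmin's does. Stop either enzyme and the other still cuts. So include both 30 micromolar fresh chymostatin and 0.66 micromolar α2-antiplasmin from the start of the incubation, ideally after stripping off the old protein with EGTA. The evidence comes from just one endothelial line, so check yours with neither inhibitor, each alone, and both. You want almost nothing left below 36 kilodaltons.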